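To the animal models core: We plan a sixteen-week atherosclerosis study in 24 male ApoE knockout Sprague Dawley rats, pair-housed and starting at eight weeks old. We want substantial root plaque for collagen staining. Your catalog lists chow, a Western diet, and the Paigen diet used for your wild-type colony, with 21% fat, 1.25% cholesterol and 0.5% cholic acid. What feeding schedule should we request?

Reply: Our experience with the richest option comes from animals with a disposal pathway that yours lack. An intact animal can hold a heavy intake in balance, while a deficient one may accumulate it until an organ fails. Without ApoE, your rats clear dietary lipid slowly, and choosing the strongest diet for the largest plaques could leave you with no sixteen-week tissue at all.

Please avoid that Paigen formula. Wild-type rats manage it for months, but an entire knockout cohort can die on it inside two weeks, apparently from lung edema that probably follows lipid overload. Deaths are sudden, so weighing will not reliably warn you. Findings differ between laboratories, which means tolerance needs checking in your own line.

Chow gives mild root lesions by six months of age. If you need more, request a pilot of a 15% fat Paigen diet or a cholate-free Western diet in a few knockouts, lasting at least four weeks, with the rest held on chow. We would check breathing twice daily and lipids at baseline, day five and weekly. A continuing steep rise would end the feeding, and labored breathing would require euthanasia.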